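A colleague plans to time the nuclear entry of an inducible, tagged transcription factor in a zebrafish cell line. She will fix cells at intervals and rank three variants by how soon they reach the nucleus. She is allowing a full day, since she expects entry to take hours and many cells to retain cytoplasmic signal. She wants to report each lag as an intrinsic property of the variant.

The sampling is sensible, but slow, partial entry makes me question whether the lag belongs to the protein. Drosophila PER and TIM behave this way in one S2 subline, where added importin α1 roughly halves the wait and makes entry more complete. Extra importin α1 nevertheless leaves the fly's behavioral period unchanged. My own view is that those cultured cells make too little of it. Her fish cells may or may not respond similarly, and ranking variants alone will not tell her.

She should first identify the importin that carries her factor. She should then transfect the wild-type factor with either a constitutive, full-length construct of that importin or an equal amount of empty vector. At two, four and eight hours after induction, she should score at least 100 cells per condition on coded slides as nuclear, uniform or cytoplasmic.

If entry becomes earlier or more complete, she should rank the variants under both conditions and report the sensitivity to importin dose. If nothing changes, she can omit it. I recommend running this pilot before the variant series.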